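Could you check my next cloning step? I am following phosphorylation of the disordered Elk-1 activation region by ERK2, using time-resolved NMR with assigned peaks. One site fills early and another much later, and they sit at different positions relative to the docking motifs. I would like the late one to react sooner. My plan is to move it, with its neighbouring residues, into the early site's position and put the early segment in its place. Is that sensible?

A hasty answer would reject your move and prescribe a serine-for-threonine exchange, borrowing a rule from the wrong kinase. That advice belongs to JNK1, where sites roughly 13 to 43 residues downstream of the D-motif are ranked mainly by acceptor and flanks, and relocation achieves little.

You are using ERK2 with Elk-1, where position relative to the docking motifs does govern rates. Go ahead with your plan.

Exchange the two segments while leaving the docking motifs and overall length intact. Confirm the peak assignments, using single alanine mutants where peaks have shifted. Record the parent and the new construct at the same enzyme and substrate concentrations, then compare each site's time to half occupancy. Expect the formerly late segment to speed up and the displaced one to slow down. Follow the other sites too, because Elk-1 sites compete and their rates can shift together.

Evidence on such ordering rules covers few substrates and is mixed between labs, so repeat the comparison to check that timing follows position in your construct.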